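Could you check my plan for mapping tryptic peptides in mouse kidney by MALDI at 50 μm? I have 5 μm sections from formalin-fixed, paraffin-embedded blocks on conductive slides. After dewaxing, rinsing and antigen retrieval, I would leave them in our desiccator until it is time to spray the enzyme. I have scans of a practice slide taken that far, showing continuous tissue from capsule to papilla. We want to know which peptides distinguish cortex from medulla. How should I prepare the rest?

Your plan is sound, including the desiccator.

Drying needs special care when a delicate, unfixed cryosection has been rinsed. Liquid retreating through its pores exerts a capillary pressure of roughly 2γ/r, where γ is surface tension and r is pore radius, and this is the likely reason that tissue such as planarian cracks. Those sections are best taken straight from isopropanol into supercritical CO₂ drying. Your kidney has been crosslinked by formalin, and your practice slide came through intact, so you have no need for that step.

1. Bake the slides at about 60 °C for an hour to help the sections adhere.
2. Dewax in two changes of xylene, then rehydrate through graded ethanol to water.
3. Perform the same antigen retrieval that you used on the practice slide. Let the slides cool, and rinse away the buffer with pure water.
4. Dry them in the desiccator, add registration marks and scan them.
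5. Spray trypsin in ammonium bicarbonate in light passes, allowing each pass to dry.
6. Digest in a humid chamber at 37 °C, using the same duration for every slide.
7. Spray α-cyano-4-hydroxycinnamic acid, calibrate with peptide standards and acquire at 50 μm. Include a margin of bare slide.
8. Wash off the matrix, stain with hematoxylin and eosin, and outline cortex and medulla on the registered image.

Give most of your attention to steps 5 and 6. Uneven digestion can look like a regional difference, and large droplets or condensation can carry peptides away from their source. Signal in the bare margin will warn you of such spreading, while a section prepared without trypsin will show which peaks depend on digestion.

Finally, average the spectra within each region and compare cortex with medulla within each mouse, treating animals as your replicates.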